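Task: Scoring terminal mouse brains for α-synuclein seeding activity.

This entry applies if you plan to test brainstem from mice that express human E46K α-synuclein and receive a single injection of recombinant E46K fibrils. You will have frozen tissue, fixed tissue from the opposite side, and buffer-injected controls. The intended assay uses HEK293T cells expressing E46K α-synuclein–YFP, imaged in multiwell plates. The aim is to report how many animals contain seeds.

Fault to expect: The E46K cells will stay at background with these extracts, including those from sick mice with inclusions. Used alone, they will score diseased brains as negative. The cause is unknown.

Correction: Use a full-length reporter carrying both E46K and A53T. Wild-type, A53T and truncated A53T reporters also miss these seeds.

Procedure:

1. Choose a positive reference brain whose aggregates have been confirmed independently, for example by staining the fixed side. Recombinant fibrils cannot replace it, since cells that respond to fibrils may not respond to brain.
2. Precipitate the reference extract and buffer-injected control extracts with phosphotungstic acid.
3. Apply both to four lines: E46K, full-length E46K,A53T, wild-type and A53T.
4. After four days, measure total aggregate fluorescence and divide by the number of cells.
5. Compare each line's reference signal with that same line's control-brain signal. Expect roughly tenfold on the double mutant. This size varies widely and rests on little data, so use your own controls to judge separation.
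6. Test the remaining animals on the double mutant under the same conditions.

If every line stays flat with the reference brain: Examine the extraction and the cell lines. The reference contains aggregates, so do not conclude that seeds are absent.

If an individual animal is negative: Stain for phosphorylated α-synuclein and blot the detergent-insoluble pellet for total α-synuclein. A clean stain alone does not exclude seeds, as E46K mice given wild-type fibrils carry them without detectable phosphorylated aggregates.

If the inoculum or mouse line changes: Repeat the comparison. The double mutant misses wild-type fibrils passaged in E46K mice, for instance, and those need wild-type or A53T cells. Keep a matched reporter whenever it separates confirmed positive brain from controls.

For the present animals, report the count obtained with full-length E46K,A53T.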